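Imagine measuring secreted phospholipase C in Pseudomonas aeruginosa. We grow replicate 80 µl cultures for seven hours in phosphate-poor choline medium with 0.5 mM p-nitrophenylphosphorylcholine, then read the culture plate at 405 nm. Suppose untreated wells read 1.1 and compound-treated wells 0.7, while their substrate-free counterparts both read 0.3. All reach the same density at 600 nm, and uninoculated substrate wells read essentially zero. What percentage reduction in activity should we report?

We should report a 50% reduction in phospholipase C activity, measured as substrate hydrolysed over the seven hours.

We first subtract the matching substrate-free reading from each condition. Untreated cultures give 1.1 − 0.3 = 0.8, and treated cultures give 0.7 − 0.3 = 0.4. The reduction is therefore (0.8 − 0.4)/0.8, or 50%. Using the raw readings would give about 36%, which understates the effect because both include absorbance unrelated to the reaction.

Since we read whole cultures, we might wonder whether the compound simply changes cell scattering or pigments such as pyoverdine, which also absorbs near 405 nm. To explain the drop, that background would have to fall with treatment, yet it is 0.3 in both sets of substrate-free wells. Equal densities at 600 nm mean that normalising for growth leaves the ratio unchanged, and the uninoculated wells show that spontaneous substrate breakdown is negligible. We can therefore say that treated cultures released half as much p-nitrophenol as untreated cultures at the same cell density.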